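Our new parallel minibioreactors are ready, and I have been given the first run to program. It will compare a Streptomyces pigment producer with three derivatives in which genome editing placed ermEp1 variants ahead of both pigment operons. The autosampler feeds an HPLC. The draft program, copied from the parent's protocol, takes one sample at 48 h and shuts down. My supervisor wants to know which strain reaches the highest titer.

I need to change that shutdown time. These promoters are called constitutive, but they can postpone production by roughly half a day and extend it by days. At 48 h I might be comparing a finished parent with derivatives that have much of their output still to come.

I will assign three vessels per strain and sample every 12 h for at least 96 h, with extra draws between 12 and 30 h, measuring each pigment component and dry biomass. The last negative and first positive draws will bracket onset. Each vessel will run until production levels off, and I will rank strains at their own best harvest times.

To explain the ranking, I will follow reporter fusions under matching conditions, subtract promoterless activity, divide by dry biomass and check cluster RNA. Single replacements will help me assess balance, because the strongest pair need not produce the most.

The expected lag has been little tested across systems, so I must measure it in these vessels before relying on it.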